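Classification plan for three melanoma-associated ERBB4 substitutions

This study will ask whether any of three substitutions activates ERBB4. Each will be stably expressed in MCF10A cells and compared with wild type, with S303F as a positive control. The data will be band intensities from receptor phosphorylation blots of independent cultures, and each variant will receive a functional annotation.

Annotations will rest on early, passage-matched cultures held for eight days without EGF in 10% serum, with and without 50 ng/mL neuregulin-1β. Overnight starvation followed by 10 minutes of ligand can make activating variants resemble wild type in this line, whereas extended withdrawal reveals them. We will blot phospho-ERBB4, total ERBB4 and actin, comparing phospho/actin and phospho/total with wild type in each medium to separate activation from abundance. Any variant that matches wild type after a short pulse will be annotated "undetermined" and blotted again after the eight-day culture.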